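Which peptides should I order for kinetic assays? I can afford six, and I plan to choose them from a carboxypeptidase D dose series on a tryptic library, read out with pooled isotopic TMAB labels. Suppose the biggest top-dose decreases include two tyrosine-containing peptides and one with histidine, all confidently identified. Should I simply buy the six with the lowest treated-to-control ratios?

Each channel comes from a separate labeling reaction, so a ratio reflects both what the enzyme left and what happened during tagging. Hands-on experience with this assay is that Cys, Tyr and His peptides go up and down between channels irrespective of dose. The likely cause is that impurities convert differing amounts to iodinated or cyanylated forms. A confident identification therefore won't stop you from buying a nonsubstrate.

Filter before ranking. Take out every candidate with any of those three residues, even when its spectrum matches the unmodified peptide, and note how many you lose. That is a usable rule, without proof that it gives better results than the unfiltered ranking.

Rank the others by 1 − (top-dose intensity / control intensity), taking 60% or more as a working definition of a good substrate. Look for the greatest loss at the greatest dose, repeated when you swap tags between replicates.

Treat the enzyme's liking for the omitted residues as untested, leave those three candidates off this order, and buy the best six that remain.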